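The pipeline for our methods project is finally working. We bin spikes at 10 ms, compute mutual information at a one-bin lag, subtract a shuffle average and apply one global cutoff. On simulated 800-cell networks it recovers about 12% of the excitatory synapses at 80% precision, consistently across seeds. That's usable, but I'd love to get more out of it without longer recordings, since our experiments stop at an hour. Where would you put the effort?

I'd first give each score a sign. Mutual information also rewards suppression, so anticorrelated, mostly unconnected pairs can crowd the top scores and force your cutoff up.

- Plot score against lagged correlation, keep only positive pairs and reset the cutoff. This can multiply recall, but helps little if few top pairs are negative.
- If timing is precise and delays vary, rebin at 1 ms and scan lags from 1 to 20 ms before discarding pairs, since real synapses can look negative at the wrong lag. Take score and sign at the cross-correlation peak, favoring narrow, delayed excesses. This combination is unproven, so check it against signing alone.
- Replace shuffles with spike jitter of about ±10 ms, which preserves slow shared activity. Z-score each peak against identically scanned surrogates before thresholding, so fast-firing cells don't dominate.

If common input still limits precision, fit a coupled Poisson GLM to the shortlisted pairs. Compare recall at 80% precision on fresh one-hour simulations, split by synaptic weight, because the weakest connections may remain undetectable.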